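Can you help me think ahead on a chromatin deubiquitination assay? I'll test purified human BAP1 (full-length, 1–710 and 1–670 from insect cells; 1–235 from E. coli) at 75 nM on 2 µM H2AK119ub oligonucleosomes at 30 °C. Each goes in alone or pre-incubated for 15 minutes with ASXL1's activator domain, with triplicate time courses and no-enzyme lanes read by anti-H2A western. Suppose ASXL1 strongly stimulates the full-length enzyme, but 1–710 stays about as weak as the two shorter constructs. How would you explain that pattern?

Your informative construct is 1–710, because it lacks only the last 19 residues, a strongly basic tail. It keeps the catalytic domain and essentially all of the C-terminal helical region that binds ASXL1. By contrast, 1–670 cuts into that region and 1–235 lacks it, so their weak responses are expected.

Could truncation simply have damaged the enzyme? It would have to eliminate most of the activity to explain your pattern. That is unlikely for a short, flexible tail far in sequence from the catalytic domain, particularly as 1–710 and full-length both come from insect cells. Losing ASXL1 binding is also unlikely with the binding region retained. Losing that cluster of positive charge, however, could readily weaken association with nucleosomes enough to slow turnover at 2 µM substrate.

I'd explain the pattern as two requirements: ASXL1 activates BAP1 by improving ubiquitin engagement, while residues 711–729 help the activated complex engage the nucleosome, probably through DNA contacts. Thus 1–710 probably still binds and responds to ASXL1 but is poorly recruited to chromatin. Your blot shows the requirement for the tail, with recruitment as the inference. To confirm it, compare full-length and 1–710 on ubiquitin-AMC with and without ASXL1, and in a nucleosome gel shift. I'd expect similar activity and stimulation on the small substrate, but weaker nucleosome binding by 1–710.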